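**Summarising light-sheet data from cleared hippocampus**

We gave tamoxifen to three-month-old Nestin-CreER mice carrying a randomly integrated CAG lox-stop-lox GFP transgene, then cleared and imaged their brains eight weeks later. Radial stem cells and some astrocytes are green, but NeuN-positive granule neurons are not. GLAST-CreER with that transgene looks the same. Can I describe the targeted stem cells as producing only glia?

**Best answer**

"Only glia" could mistake invisible neurons for absent ones, since both drivers rely on one transgene. Similarly, postnatal olfactory neurons can stay dark among labelled neighbours with CAG-CAT-EGFP and either P0-Cre or Wnt1-Cre, though P0-Cre;ROSA26-lacZ labels a portion.

Reports conflict, so test your system by retracing with ROSA26-YFP. Accept a negative only if that reporter recombines efficiently in stem cells induced at three months and, after germline recombination, labels nearly all granule neurons at your endpoint under identical clearing. Otherwise, leave neuronal fate unresolved.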